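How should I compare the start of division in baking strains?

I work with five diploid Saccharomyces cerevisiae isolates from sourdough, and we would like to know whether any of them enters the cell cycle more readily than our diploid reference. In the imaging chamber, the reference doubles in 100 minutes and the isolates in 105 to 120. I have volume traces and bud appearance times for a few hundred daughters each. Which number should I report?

Report the shift in G1 minutes among daughters born the same size. Make ten birth-volume bins common to isolate and reference, compute isolate minus reference median time to budding in each, and take the mean. A negative answer means earlier budding.

Added volume would mislead you. Slower growth leaves the wait almost unchanged, so your slowest isolate would lose about a sixth of its log gain and falsely seem eager to divide. Sourdough isolates may differ from laboratory yeast, so first check that changing carbon source across these growth rates leaves your reference's size-matched timing intact.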